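A separation can discard the very thing being sought when some of it travels with the waste.

Flies lacking the protein parkin accumulate a chemical mark on damaged mitochondria. Spinning out mitochondria before measuring it conceals most of the increase, probably because swollen, broken ones land in fractions that nobody keeps.

Fat cells cultured from mouse marrow stroma can sink, probably because they contain less lipid than their appearance suggests. Skimming the surface, as for fat cells from tissue, leaves them behind.

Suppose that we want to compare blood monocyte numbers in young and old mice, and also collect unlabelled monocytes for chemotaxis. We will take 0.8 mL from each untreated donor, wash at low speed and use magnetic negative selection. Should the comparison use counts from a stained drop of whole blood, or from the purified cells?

The second option puts a discard ahead of the measurement.

| Step | Target at risk | Where to look |
|---|---|---|
| Enrichment | Damaged mitochondria | Unused fractions |
| Skimming | Dense fat cells | Pellet |
| Negative selection | Platelet-bound monocytes | Magnet |

Choose whole blood. Purified counts may run low, and unequal platelet binding could mimic an effect of age.

The grounds for suspicion come from mouse neutrophils. These often carry platelets, which reduce recovery, probably through removal of the aggregates. Depleting donor platelets before bleeding appears to raise their yield two- to threefold, though support is slight and monocytes need their own test.

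Stain input, product and discard for CD41-positive monocytes. If these are preferentially lost, pilot depletion in separate chemotaxis donors, with ethics approval. Give around 2 µg/g anti-GPIbα intravenously the previous day, confirm that under a tenth of platelets remain, and require better recovery than in isotype controls, without activation.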